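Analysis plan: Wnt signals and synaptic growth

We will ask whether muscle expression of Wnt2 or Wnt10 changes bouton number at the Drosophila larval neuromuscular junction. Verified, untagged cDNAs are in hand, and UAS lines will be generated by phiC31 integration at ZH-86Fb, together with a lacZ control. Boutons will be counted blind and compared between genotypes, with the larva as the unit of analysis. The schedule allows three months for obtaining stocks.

Ordinarily we would use pUASTattB and reinject any failures, but these ligands can kill the injected generation without a driver, probably through hsp70 leak, leaving no lines to analyse. Greater numbers, weaker DNA solutions and lower temperatures may not overcome this.

All three constructs will therefore use one gypsy-flanked UAS backbone from the beginning. Because findings differ among labs for the related ligand Wg, we will verify survival against lacZ at each stage. Excess larval or pupal mortality will trigger redesign before any further injections.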